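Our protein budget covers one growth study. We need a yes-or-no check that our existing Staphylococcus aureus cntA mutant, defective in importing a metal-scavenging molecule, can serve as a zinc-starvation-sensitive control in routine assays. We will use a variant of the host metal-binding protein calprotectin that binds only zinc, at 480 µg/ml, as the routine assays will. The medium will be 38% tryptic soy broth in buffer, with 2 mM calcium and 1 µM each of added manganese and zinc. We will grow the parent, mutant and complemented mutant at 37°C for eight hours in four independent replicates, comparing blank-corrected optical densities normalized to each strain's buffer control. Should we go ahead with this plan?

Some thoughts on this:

The mutant should fall behind its parent only when zinc is scarce enough for staphylopine import to matter. Can this variant make it that scarce? Ordinary calprotectin has two sites that bind zinc, whereas a zinc-only variant retains one. At about 24 kDa per heterodimer, 480 µg/ml supplies 20 µM of sites. Tryptic soy broth typically contains something like 10 to 20 µM zinc, so 38% broth plus the supplement gives roughly 5 to 9 µM. That leaves at least a twofold excess of very tight sites, and 2 mM calcium, a hundred times the protein concentration, keeps them in their high-affinity state. Free zinc should fall very low.

Could the other zinc importer, Adc, conceal the defect? It supports growth when zinc is readily accessible, which should keep the mutant healthy in buffer. But it competes poorly against calprotectin, whereas secreted staphylopine competes well. A cntA mutant cannot retrieve that captured zinc, so I expect the strains to separate.

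Does losing manganese binding weaken the test? The parent will probably be less inhibited than with normal calprotectin, but that leaves more room to see a mutant defect. Available manganese also makes zinc the cleaner explanation, and complementation ties any difference to cntA.

Are one dose and one time point enough? They would not describe the full range of sensitivity, but the question is whether this strain works as a control at the dose the routine assays will use. Eight hours allows enough doublings to dilute stored zinc, and normalizing to each strain's buffer control accounts for general growth differences. With replicate scatter of, say, ten percentage points, four replicates give a standard error near seven points on a difference, adequate for the large gap a useful control must show.

Yes, go ahead as planned. I am fairly confident that the mutant will prove sensitive, and the study should give a usable answer either way.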